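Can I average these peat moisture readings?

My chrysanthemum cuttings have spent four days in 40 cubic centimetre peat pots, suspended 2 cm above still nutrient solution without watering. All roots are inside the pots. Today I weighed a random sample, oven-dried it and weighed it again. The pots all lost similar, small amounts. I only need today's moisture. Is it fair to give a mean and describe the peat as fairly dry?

Best answer: Yes, go ahead. Suspended peat can become very wet when a few roots cling together and reach the solution, forming a wick. Your roots are all still inside the pots, so nothing carries liquid across the gap and drying is what you would expect. For each pot, multiply the grams lost by 100 and divide by 40 to get percent water by volume. Report the mean, standard deviation and number sampled, and state that they describe day four, before any roots had emerged.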